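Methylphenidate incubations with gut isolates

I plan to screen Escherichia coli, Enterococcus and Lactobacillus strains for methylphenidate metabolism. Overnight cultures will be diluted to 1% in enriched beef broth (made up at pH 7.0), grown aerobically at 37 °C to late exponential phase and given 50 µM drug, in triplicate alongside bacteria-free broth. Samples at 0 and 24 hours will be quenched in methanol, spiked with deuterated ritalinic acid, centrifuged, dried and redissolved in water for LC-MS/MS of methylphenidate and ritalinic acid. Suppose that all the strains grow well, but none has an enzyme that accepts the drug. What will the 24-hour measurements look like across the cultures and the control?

Your LC-MS/MS will tell you how much ester has become acid, but not what hydrolysed it. Methylphenidate is a methyl ester that hydrolyses to ritalinic acid without any enzyme. Near neutrality the reaction is largely driven by hydroxide, so it speeds up several-fold with a rise of one pH unit, and 24 hours at 37 °C is long enough for appreciable conversion.

Bacteria-free broth corrects for this only if it has the same pH as the cultures, which is unlikely. Aerobic E. coli uses up the available sugar, then consumes acetate and amino acids and releases ammonia, often taking rich broth to around pH 8. Lactobacillus and Enterococcus ferment sugar to lactic acid, lowering the pH to roughly 4.5–6.5, where the drug is much more stable. The shifts depend on your broth's sugar and buffering, but even half a unit matters. As a rough illustration, if the control loses 20%, a threefold faster reaction loses about 50%, and a tenfold slower one loses 2%.

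Hydrolysis during drying or in the autosampler could add some acid, but it should be minor if samples stay cold, and your zero-hour samples will reveal it.

I therefore expect the measurements to differ even with no enzyme present. The control should show moderate conversion. E. coli will probably show substantially less methylphenidate and correspondingly more ritalinic acid, convincingly mimicking metabolism, while the acidifying Lactobacillus and Enterococcus cultures should retain more drug than the control. Parent plus acid should stay near 50 µM throughout. Measure each culture's pH during the incubation and compare its conversion with sterile broth across that pH range, or with its own filtered spent medium. Alternatively, use washed cells in strong buffer. Only conversion above a pH-matched control would suggest an enzyme.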